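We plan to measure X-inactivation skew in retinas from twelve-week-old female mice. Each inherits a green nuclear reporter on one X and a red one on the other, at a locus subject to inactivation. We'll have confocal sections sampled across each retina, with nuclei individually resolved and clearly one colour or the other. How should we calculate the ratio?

Best answer: With any ratio, ask whether something incidental can raise it and pass for biology. Slow particle transport across lung cultures, for example, possibly reflects deep surface liquid. In X-inactivation work, bulk RNA-seq has this weakness: genome-wide allelic imbalance can mimic skew, so samples are rejected if either of two size-matched autosomes gives a folded estimate of at least 0.60.

That problem depends on inferring cell numbers from pooled allele counts. Your nuclei each show their own active X, so there is no such inference to go wrong. Count green and red nuclei across the sections, divide the larger count by the total, and report one fraction per mouse.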